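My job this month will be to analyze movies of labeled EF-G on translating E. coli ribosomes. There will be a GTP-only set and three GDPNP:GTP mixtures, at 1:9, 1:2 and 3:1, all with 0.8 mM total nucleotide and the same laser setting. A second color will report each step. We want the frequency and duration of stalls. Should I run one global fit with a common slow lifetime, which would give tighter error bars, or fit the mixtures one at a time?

I should begin with separate fits. The global fit assumes that adding analog changes only how often EF-G stalls, but it can also make each stall several times longer. This is probably because the bound factor gets out by exchanging GDPNP for GTP. Whatever the cause, forcing a common lifetime could give me a precise-looking compromise and distort the stall fractions as well.

First I need clean dwells. I will time release from the step and put visits without a step in their own group, because they stay short and would dilute the slow fraction. I will also look for gaps in fluorescence during stalls, in case one protein has replaced another.

Next I need the bleaching lifetime, ideally before the main recordings. If the dwells come close to it, a real trend could be hidden. My first move would be to ask for dimmer light in all conditions, aiming for a bleaching lifetime about ten times the longest expected dwell.

Then I will fit each condition by maximum likelihood to

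p(t) = [(1 − f)/τ_fast] exp(−t/τ_fast) + (f/τ_slow) exp(−t/τ_slow),

leaving f and τ_slow free. Truncated events will enter as censored, through the probability of surviving to the cutoff.

I will not lean on the 1:9 result. Its rare stalls can merge with the slow tail of normal release, so its lifetime will be poorly constrained and could exaggerate the trend.

The deciding comparison will use 1:2 and 3:1, provided both have plenty of stalls. I will fix the normal-release components from the GTP-only set and compare the likelihoods with shared and separate stall lifetimes, allowing each mixture its own fraction.

If sharing fits well and the lifetime is far below the bleaching lifetime, I can use one value between those ratios. If the lifetime rises, I will request longer movies and report each mixture separately, with both nucleotide concentrations.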